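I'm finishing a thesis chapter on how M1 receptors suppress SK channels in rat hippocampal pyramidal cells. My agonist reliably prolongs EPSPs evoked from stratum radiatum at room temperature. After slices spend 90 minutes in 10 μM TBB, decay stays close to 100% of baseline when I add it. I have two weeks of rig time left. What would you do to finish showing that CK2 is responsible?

Spend them measuring SK current. TBB alone can slow decay, even with SK blocked, masking an agonist that still inhibits the channels. Your 100% baseline would conceal that. Reports are inconsistent, so check your unnormalized time constants.

In vehicle and TBB slices, use perforated patch with TTX and XE-991. Record tails following 100 ms steps from −50 to +10 mV, before agonist, during it, and in 100 nM apamin. Compare (I_agonist − I_apamin)/(I_baseline − I_apamin) between groups. Your CK2 interpretation gains support only if TBB shifts this fraction toward 1.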